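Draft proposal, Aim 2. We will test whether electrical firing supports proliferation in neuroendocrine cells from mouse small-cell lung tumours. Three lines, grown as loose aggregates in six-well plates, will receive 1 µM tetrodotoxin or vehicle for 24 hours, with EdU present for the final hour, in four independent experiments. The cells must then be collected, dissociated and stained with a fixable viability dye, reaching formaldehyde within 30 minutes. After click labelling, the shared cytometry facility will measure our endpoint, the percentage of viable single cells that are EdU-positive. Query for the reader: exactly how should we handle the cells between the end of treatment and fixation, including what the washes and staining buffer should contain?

The strongest objection to ordinary handling is that tetrodotoxin is reversible. Toxin-free washes could let firing resume within minutes, so the treated cells would spend up to half an hour unblocked before fixation. For a calcium signal or a labile phosphorylation, that could erase the effect while every sample looked normal.

It does not carry over to this endpoint. EdU is covalently incorporated during the final hour, while the block is still in place, and renewed firing cannot remove it. To change category, a negative cell would have to enter S phase and incorporate detectable label from a dwindling internal pool, during a short interval spent mostly cold. That contribution should be negligible against a full hour of labelling. Adding toxin to the washes would therefore increase hazardous handling without protecting the result.

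Selective loss during dissociation is the next candidate, because only viable singlets are counted. However, loose aggregates separate with little force, and there is no evident reason for gentle dissociation to remove S-phase cells preferentially from one arm. Their looseness likewise makes poor penetration of EdU or toxin unlikely. The viability dye will exclude cells whose membranes are damaged on collection.

The buffer composition is dictated by that dye. It reacts with amines, so serum, albumin or Tris would consume it, and staining belongs in plain PBS. Protein is useful afterwards to quench the excess. Short spins keep the whole sequence within the time limit.

Handle both arms identically. Collect into cold PBS, pellet, dissociate in Accutase for three minutes with gentle pipetting, dilute in cold PBS and pellet. Stain with viability dye in protein-free PBS for ten minutes on ice, wash in PBS with 1% BSA, and fix in 4% formaldehyde, using three-minute spins throughout. Include no tetrodotoxin or EdU in any wash or staining buffer. I am confident this preserves the endpoint.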